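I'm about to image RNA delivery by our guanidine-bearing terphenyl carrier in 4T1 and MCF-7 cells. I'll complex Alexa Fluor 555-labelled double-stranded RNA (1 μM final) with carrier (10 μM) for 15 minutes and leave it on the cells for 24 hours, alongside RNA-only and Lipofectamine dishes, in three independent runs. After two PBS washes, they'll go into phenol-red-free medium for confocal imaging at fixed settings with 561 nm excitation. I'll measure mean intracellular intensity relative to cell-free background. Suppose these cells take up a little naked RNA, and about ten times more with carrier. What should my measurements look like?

A tenfold difference in uptake gives a tenfold difference in signal only if the baseline is removed and each dye molecule is similarly bright in both conditions.

Cell-free background removes detector offset and medium fluorescence, but leaves cellular autofluorescence. If that equalled the naked-RNA signal, a true tenfold difference would appear as 5.5-fold. With 561 nm excitation, however, autofluorescence is low, and 24 hours with 1 μM of a bright label should put even modest uptake above it. Some compression is likely, but losing the contrast is not. An untreated dish of each line would measure it. The terphenyl itself absorbs in the ultraviolet and should add essentially nothing at this wavelength.

The dye's surroundings also differ, because carrier packs the RNA together. Close packing can quench fluorescence, while restricted motion can brighten this type of dye. Erasing the difference would require about 90% quenching across the whole intracellular pool. That is unlikely for a small, reversibly bound carrier after a day of uptake and unpacking, although a roughly twofold effect is credible. Alexa Fluor 555 is largely insensitive to endosomal pH, so differences in compartment acidity matter little.

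Finally, cationic complexes can survive PBS washes on the cell surface and dish. Confocal sectioning should exclude most of this signal, provided that regions are drawn inside cells, above the glass, and background regions avoid deposits.

The measurements should therefore show faint, mostly punctate fluorescence with RNA alone and clearly brighter cells with carrier in both lines. The background-subtracted increase should be of the order of tenfold, quite possibly somewhat less, with settings chosen so that the brightest puncta do not saturate. Lipofectamine should also give a clear signal, though its rank against the carrier cannot be predicted. This would support increased uptake of labelled RNA, while cytosolic release and silencing would need their own readouts.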